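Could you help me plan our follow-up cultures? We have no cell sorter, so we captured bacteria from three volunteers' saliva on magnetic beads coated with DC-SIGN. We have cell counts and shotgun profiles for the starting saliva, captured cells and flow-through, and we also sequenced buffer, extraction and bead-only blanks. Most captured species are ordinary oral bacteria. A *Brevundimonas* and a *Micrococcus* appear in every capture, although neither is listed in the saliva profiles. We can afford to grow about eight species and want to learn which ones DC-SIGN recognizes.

Hold places for those two. Restricting the analysis to species seen in saliva is sensible for calculating enrichment, but it can cost you binders. A magnet can pull rare cells above the detection limit, and the lectin can capture an intact contaminant for the same reason it captures a resident. You can establish binding without knowing the source.

1. Rank the species present in all three saliva samples and exceeding 0.1% in two or more. Use f × p / u for each volunteer, where f is the fraction of cells captured, and p and u are relative abundances in the capture and saliva. Average the values, and make sure they do not simply follow starting abundance.

2. Separately, record every species that is repeatedly captured but undetected in saliva. Assign no enrichment value, as it would only reflect your choice of pseudocount.

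3. Check that group against all your blanks, since DNA in beads or kits would also appear in every volunteer. Sequence flow-through aliquots matched to the captures in cell number, too. Comparable levels in either control lower a candidate's priority. Being typical of water or skin does not.

4. Divide your eight cultures between the ranked species and the surviving unranked ones. Evidence on their relative yield is thin, so test both groups. Match strains as closely as your reads allow, and include each plausible species when an assignment is ambiguous.

5. Borrow time on an analytical cytometer, because cells can stick to beads without recognizing the lectin. Bead loading does not translate directly into a staining concentration, so titrate soluble DC-SIGN, with unstained and detection-antibody-only tubes. Accept binding only if mannan and 10 mM EGTA each reduce it. Staining that resists blocking is nonspecific.

If either unexpected species passes, write that it binds and was detected only after capture. Placing it in the mouth would take independent support, such as specific qPCR on untouched saliva. If it fails to stain, remember that another strain or growth condition could display different glycans.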